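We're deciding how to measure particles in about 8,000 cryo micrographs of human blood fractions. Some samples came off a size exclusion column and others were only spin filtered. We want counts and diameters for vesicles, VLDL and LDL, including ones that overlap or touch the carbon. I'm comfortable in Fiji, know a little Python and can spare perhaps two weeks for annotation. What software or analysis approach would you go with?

Plan on measuring vesicles and VLDL, because these images may not give trustworthy LDL numbers. Spin-filtered plasma keeps enough protein to obscure LDL, which software can't recover, and early fractions from a 35 nm column are depleted of it. Check which fractions you have and inspect both preparations before annotating. Unless LDL is distinct, label it putative and use NMR or a density-isolated sample to measure it.

I'd fine-tune a pretrained instance segmentation model, using YOLO segmentation from Ultralytics because it needs little Python and allows overlapping masks. You'll want a GPU. Train it to find bilayer vesicles, filled lipoproteins and ice contamination, then divide the lipoproteins by diameter, roughly 18 to 28 nm for LDL candidates and 30 to 80 nm for VLDL. Report these as size classes, since IDL and remnants blur the boundary.

Start by binning motion-corrected images to about 0.8 nm per pixel, with identical filtering and normalisation. Cut overlapping 1,024 pixel tiles and merge duplicate detections afterwards.

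Spend the first three days labelling about 100 tiles in CVAT, covering both preparations, carbon edges, overlaps and empty ice. Label every particle in each tile and draw its whole outline through overlaps. Train, correct the predictions on new tiles and repeat until you have a few hundred examples of your rarest class and a few thousand particles overall. Reserve three days for hand-labelling 30 to 50 micrographs from samples excluded from training.

On that test set, check missed particles, false detections and diameter error separately for each size class and preparation, and for overlapping and carbon-touching particles. Hand labels miss hidden LDL too, so to gauge that loss, compare purified LDL in buffer with the same amount spiked into filtered plasma. Calculate equivalent diameters from mask areas. Count particles touching carbon but flag them, and size only those with a clear outline. Compare within each preparation, since columns and blotting both alter the mix, and treat counts as relative abundance with donors as your replicates.

If large vesicles get missed, segment their bilayers and fit circles with a Hough transform. Cellpose is easier if overlaps prove rare, but it gives each pixel to only one object. For counts alone, crYOLO or Topaz is good for purified LDL. If the model is still poor after a week, measure a random 20 to 30 micrographs per sample in Fiji, which may be all you need for the common particles.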